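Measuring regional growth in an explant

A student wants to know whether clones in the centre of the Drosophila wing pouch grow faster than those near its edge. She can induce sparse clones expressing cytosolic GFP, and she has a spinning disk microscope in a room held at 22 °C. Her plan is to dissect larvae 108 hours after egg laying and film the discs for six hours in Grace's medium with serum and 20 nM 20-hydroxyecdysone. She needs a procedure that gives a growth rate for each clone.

The usual approach is to follow clone volumes in standard low-ecdysone medium. Its weakness appears in long cultures of young discs, about 72 hours after egg laying, which may slow down while still looking intact. Extracellular adenosine is a possible cause, and adenosine deaminase (ADA) at about 8.3 ng/ml is reported to help, although the evidence is qualitative. These larvae, however, are 108 hours old. The medium was developed mainly for older discs, which can grow without ADA, so the student should proceed as planned.

1. Induce the clones 12 hours before dissection, keeping them sparse enough to segment separately.
2. Buffer 47 ml of Grace's medium with 5 mM Bis-Tris, bring it to pH 6.6–6.7, and filter it. Add 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin.
3. On the day of imaging, add 20-hydroxyecdysone to 20 nM.
4. Mount the discs beneath a porous polycarbonate membrane. Start with spacers about 50 µm thick, and check that these larger discs are not squeezed.
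5. Collect a stack with 1 µm steps every 10 minutes. Keep a few sibling discs unimaged so that light damage can be recognised.
6. Segment each clone in three dimensions, since bending and thickening make projected area misleading. Average three consecutive frames to obtain each hourly volume.
7. Calculate the rate as ln(V₂/V₁)/(t₂ − t₁), where V₁ and V₂ are the volumes at times t₁ and t₂.
8. Plot the rates hour by hour, because a single mean can conceal a slowdown. Then compare central and peripheral clones within each disc, treating the disc as the replicate.

Wing discs normally grow more slowly as the third instar advances, so modest rates at this age are not in themselves a reason to change the medium.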